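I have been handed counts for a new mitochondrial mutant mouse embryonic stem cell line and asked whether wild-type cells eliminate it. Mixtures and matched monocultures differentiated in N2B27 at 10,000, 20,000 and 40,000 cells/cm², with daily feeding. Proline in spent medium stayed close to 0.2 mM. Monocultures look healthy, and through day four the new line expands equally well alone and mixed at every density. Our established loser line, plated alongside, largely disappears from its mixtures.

My first question is whether these wells allowed competition to happen. A negative result can mislead when cultures are crowded, probably because they exhaust the L-proline needed to turn off the losers' protective stress response. Reports on that density effect are mixed, so it needs checking against the records for any given culture.

Here, the cells were sparse and the used medium still held nearly all its proline. Depletion cannot explain survival, and the established loser confirms that the wild-type cells could compete. I can read the counts in the ordinary way.

For each replicate, I will divide final mutant number by seeded mutant number, separately for mixed and pure wells. Elimination is one minus the ratio of mixed to pure expansion. Equal expansions put it near zero, and I will show the uncertainty across replicates beside the positive control.

I will report that the new line shows no detectable elimination through day four under these conditions. I see no reason to reseed or change the feeding.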